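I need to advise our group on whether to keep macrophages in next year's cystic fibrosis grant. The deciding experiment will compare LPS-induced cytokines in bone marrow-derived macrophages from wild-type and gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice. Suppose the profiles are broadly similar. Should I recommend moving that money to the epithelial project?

Most people would confirm the knockout, add mice, and cut the aim if nothing changed. But these macrophages express the human CFTR rescue transgene, so similar profiles can't rule out a role for CFTR.

I'll check them by RT-PCR covering both species, with DNase treatment, a control lacking reverse transcriptase, and sequencing. Above all, we should try CF donors without the transgene, starting small because full knockouts often die early. That removes the confound, whether or not a phenotype emerges. My recommendation is to fund that pilot before moving any money.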